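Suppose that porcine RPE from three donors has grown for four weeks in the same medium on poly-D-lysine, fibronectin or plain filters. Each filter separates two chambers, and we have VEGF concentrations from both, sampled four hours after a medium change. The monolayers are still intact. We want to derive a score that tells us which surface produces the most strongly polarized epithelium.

Recovered VEGF equals secretion minus retention and clearance, plus net exchange between chambers. Its basal:apical ratio therefore reflects more than polarity. Which term interferes is unproven, but four-hour ratios can flatten or reverse on coatings, favoring plain filters.

A membrane protein need not reach the medium to be counted. So stain cross-sections for the basolateral marker BEST1, and measure summed fluorescence F and signal area A on each side:

Index = (F/A)basolateral ÷ (F/A)apical.

Correct polarity gives values above one. Rank by the mean across donors, treating differences within donor variation as ties. VEGF only supports that ranking.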